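Left standing in saline, Campylobacter bacteria clump and sink, a habit used to check their flagella. Yet a mutant with partly defective flagella can sink just like its parent. A trace of detergent separates them, possibly by making the cells less sticky.

Prostate cancer cells on an androgen receptor blocker offer a similar puzzle. Depleting the receptor delays their assembly of stress granules, which are clumps of RNA and protein, but harsh stress erases the delay, probably by overriding the receptor's contribution. Both tests seem easy enough for a weakened system to pass.

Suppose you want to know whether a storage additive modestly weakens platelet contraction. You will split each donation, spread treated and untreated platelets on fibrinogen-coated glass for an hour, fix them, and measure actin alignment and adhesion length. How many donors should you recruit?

That calculation assumes the measurement moves with the activity, but an outcome achieved with effort to spare stays put as effort falls. Like sinking or granule formation, building a normal-looking platelet apparently takes little of the available machinery. Force can halve with shape intact, so even a large study could wrongly clear the additive.

Here the remedy is a different measurement, with no change of medium. Mild myosin inhibition loosens molecular packing while barely altering adhesion length. Pilot 3 µM blebbistatin, a myosin inhibitor, against vehicle using super-resolution microscopy. With STED, expect less actin intensity per bundle width and dimmer myosin IIA clusters. With STORM, expect larger, less dense clusters of the adhesion protein vinculin. Confirm the force loss on flexible microposts. Average 20 to 50 cells per condition, and calculate recruitment from the size and variability of the paired donor differences in packing.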